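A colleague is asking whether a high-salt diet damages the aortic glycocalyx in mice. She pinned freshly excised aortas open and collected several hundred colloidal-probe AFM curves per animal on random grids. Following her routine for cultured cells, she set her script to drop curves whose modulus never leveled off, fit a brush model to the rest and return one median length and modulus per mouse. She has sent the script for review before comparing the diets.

This script cannot distinguish a thinner coat from a coat that covers less area. Excised aorta includes bare sites, whose stiffening with depth is fitted as a short brush on a stiff cell. They pull her median length down and her modulus up.

She should first restore the dropped curves, which may include many bare sites, and fit them too. The main repair is then to classify every curve with a two-component Gaussian mixture on log length and log modulus near maximum load, keeping the best of many random starts. The long, soft group is covered and retains its length and deep modulus. For the short, stiff group, she should discard the brush parameters and use a Hertz modulus fitted near contact.

Each mouse then gets a covered fraction and a separate, logarithmically averaged length from covered sites alone. Coverage may fall while length holds steady.

Validation of these labels is sparse, so she should verify that the groups are distinct, form spatial patches and shift in membership toward bare after partial hyaluronidase digestion.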